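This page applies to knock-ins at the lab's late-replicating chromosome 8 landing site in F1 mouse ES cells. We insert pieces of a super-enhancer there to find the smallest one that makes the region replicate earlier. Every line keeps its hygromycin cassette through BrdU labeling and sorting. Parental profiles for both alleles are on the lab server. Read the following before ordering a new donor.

1. Put the marker under human PGK, which rarely disturbs timing. Mouse PGK and CAG can advance a late region themselves, making inactive pieces look active.
2. Check the promoter's sequence, because maps often omit the species.
3. Use a short, terminated transcript directed away from long genes, because human PGK can also advance timing when its transcript is long.
4. Profile a marker-only line alongside yours, because this default needs validating at each site. If it advances beyond replicate variation, excise or redesign the cassette.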